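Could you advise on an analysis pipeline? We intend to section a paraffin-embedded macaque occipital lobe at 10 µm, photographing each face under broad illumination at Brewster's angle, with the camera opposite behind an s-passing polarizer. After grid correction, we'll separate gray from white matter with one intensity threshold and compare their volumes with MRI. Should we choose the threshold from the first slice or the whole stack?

Either choice assumes that brightness follows tissue type, yet your optics emphasize light bouncing off the outermost surface. When that component is strong, intensity probably follows grooves and smoothness more than the substance being examined.

Here the grooves are knife marks, and at the exact angle they dominate the weak gray/white difference. A threshold would tend to divide stripes from their neighbors, and the resulting disagreement with MRI could be mistaken for tissue shrinkage.

Adjust the illumination first. Once both tissues are exposed, move the lamp up a few degrees and aim it down, keeping the polarizer and camera fixed. Test several positions on that face, choosing the best contrast before buried tissue shows through. Secure the lamp and collect the series. Some stripes will remain, so try both column normalization and masking their Fourier band, sparing its center. Use median filtering with each and keep the cleaner result.

Only then choose a threshold, from anatomically identified regions throughout the stack, and check it against stained sections. Establish afresh which tissue lies above the cutoff, because offset lighting can reverse the order seen at the exact angle.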